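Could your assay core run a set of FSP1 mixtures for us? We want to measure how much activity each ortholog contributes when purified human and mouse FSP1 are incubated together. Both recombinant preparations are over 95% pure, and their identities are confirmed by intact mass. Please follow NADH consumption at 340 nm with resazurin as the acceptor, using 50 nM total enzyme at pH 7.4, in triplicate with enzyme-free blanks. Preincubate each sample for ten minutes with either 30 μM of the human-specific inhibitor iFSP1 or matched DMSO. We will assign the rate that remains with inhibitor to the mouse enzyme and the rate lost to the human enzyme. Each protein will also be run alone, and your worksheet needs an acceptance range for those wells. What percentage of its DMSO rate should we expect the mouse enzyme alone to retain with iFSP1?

Calling iFSP1 human-specific tells us that it prefers the human enzyme, but the percentage you want depends on how strong that preference is at 30 μM. Purity and intact mass make contamination with human protein an unlikely source of confusion. With 600 inhibitor molecules per enzyme, binding will not deplete the compound, and ten minutes should be ample for ordinary reversible binding. Matched DMSO covers the solvent, while blanks containing inhibitor cover its absorbance and any nonenzymatic NADH loss.

The dose is harder to dismiss. iFSP1 acts on human FSP1 at around a micromolar or below. Taking 0.1 μM as an illustrative half-inhibitory concentration, you would be using 300 times that amount. With a simple inhibition curve, a mouse enzyme a hundred times less sensitive would retain only 25% of its rate, and one a thousand times less sensitive would retain about 77%. Either could fairly be called resistant at a lower dose. To retain 90%, it would need a half-inhibitory concentration of at least 270 μM. Nothing you have given us establishes that, and resistance in mouse cells would not settle it for purified protein reducing resazurin.

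Any mouse activity lost would be credited to the human enzyme. If the two contributed equally and the mouse enzyme kept half its rate, you would report 75% human and 25% mouse, with perfectly tidy triplicates. A worksheet demanding 90 to 110% would meanwhile make us reject mouse-only wells that were correctly revealing the problem.

I would therefore not enter 100% as the expectation. Partial inhibition is plausible enough to plan for, but I cannot give an honest narrow range, and the mouse enzyme could still prove nearly untouched. We should first titrate iFSP1 against each protein alone in this assay and choose the concentration that best separates them. We will set the acceptance range from those replicates, then calculate the mixture contributions using each enzyme's measured retention at that concentration.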